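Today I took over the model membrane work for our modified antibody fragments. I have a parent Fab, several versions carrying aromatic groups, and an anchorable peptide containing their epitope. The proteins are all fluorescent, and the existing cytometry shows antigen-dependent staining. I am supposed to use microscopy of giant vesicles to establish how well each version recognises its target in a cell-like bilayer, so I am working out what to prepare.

The standard move would be to mimic the outer leaflet's lipids, add peptide and treat rim fluorescence as recognition. But aromatic conjugates can stick to those bilayers with no peptide present, even when they ignore antigen-negative cells. Tight packing won't save me: cholesterol and phosphatidylethanolamine increase sticking, although sphingomyelin and phosphatidylserine reduce it. What I'm probably missing is the glycocalyx, so I'll supply a polymer layer.

1. For x mol% DSPE-PEG2000, I'll mix 0.4(100−x) mol% each of POPC and cholesterol with 0.2(100−x) mol% sphingomyelin. My default is x = 3, with lipid dye replacing a little POPC.
2. I'll vary x from 0 to 5 without peptide and apply the stickiest conjugate at working concentration, say 250 nM for 15 minutes. I'll score at least 20 vesicles per condition as equatorial membrane intensity over background, where 1 means nothing detectable.
3. I'll take the smallest x that brings this score down to the parent's. Everything else depends on this choice, and each lipid mixture needs its own. I expect around 2–3 with abundant cholesterol and 5 for POPC.
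4. I'll add anchored peptide to the lipids in organic solvent, initially at 1:250, and then electroform.
5. Parent and conjugates will go onto coated vesicles with no peptide, intact epitope, or a mutant whose key binding residues are alanines. Only intact epitope should give signal, and I'll check that against cells with and without antigen.
6. PEGylated POPC vesicles with epitope will be my positive control. If the parent binds there but not in the cholesterol-rich mixture, reconstitution hasn't necessarily failed. A thicker, stiffer bilayer may hide a membrane-proximal epitope.

These amounts rest on one Fab and two modifications, so my titration takes priority. Success wouldn't prove the glycocalyx explanation or ensure cellular affinities. I'll omit PEG if asked about intrinsic lipid affinity, and may not need it where bare vesicles already bind little, as with 2:1 POPC:sphingomyelin.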